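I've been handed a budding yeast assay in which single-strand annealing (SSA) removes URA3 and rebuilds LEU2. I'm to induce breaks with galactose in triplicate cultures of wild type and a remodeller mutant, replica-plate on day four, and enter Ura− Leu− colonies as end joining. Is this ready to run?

I want to know about DNA, but I'd be scoring growth. Whenever a signal needs more than the event itself, real events can go unrecorded. Drug screens against the parasite Theileria have this trouble: a compound can deplete parasites while host cells keep multiplying, so scoring host growth misses it.

Here, repaired colonies that fail without leucine would look like a switch to end joining. That can happen in fission yeast mutants, for unknown reasons. In my strains it's only a suspicion.

Still, a blank replica doesn't prove that SSA failed, so I'll amend the plan. I'll pick 10–20 double negatives per strain from the nonselective plates and sequence their junctions before assigning a pathway. To test for delayed SSA, I'll follow the rebuilt junction by qPCR over time, measuring cutting alongside it.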